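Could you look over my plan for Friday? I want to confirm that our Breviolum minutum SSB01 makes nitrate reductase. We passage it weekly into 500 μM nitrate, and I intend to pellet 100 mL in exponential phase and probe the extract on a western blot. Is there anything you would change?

Friday's blot could wrongly persuade you that your cells don't use nitrate, or that your technique failed. SSB01 grown that way shows little or no nitrate reductase even while dividing rapidly.

Starving and refeeding reliably brings out the band. Keep the cells in nitrogen-free f/2 for four days, then give them 500 μM nitrate with no ammonium, lit at 150 μmol photons per square metre per second. Pellet samples three and six hours later and look near 110 kDa. Remove the nitrogen on Monday and keep your Friday harvest.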